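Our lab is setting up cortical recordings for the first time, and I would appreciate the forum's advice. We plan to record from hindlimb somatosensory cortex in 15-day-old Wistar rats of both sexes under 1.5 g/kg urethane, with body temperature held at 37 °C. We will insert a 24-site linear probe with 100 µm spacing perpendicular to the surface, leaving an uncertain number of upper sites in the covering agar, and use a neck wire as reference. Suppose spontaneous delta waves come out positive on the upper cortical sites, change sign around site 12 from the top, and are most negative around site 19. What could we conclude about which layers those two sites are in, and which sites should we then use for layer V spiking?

It is tempting to call site 12 the superficial-to-deep boundary and site 19 layer V, since cortical active phases are typically positive near the surface and negative at depth.

Some worries about that reading are minor. Perpendicular insertion makes spacing a fair measure of depth, controlled temperature removes cooling as an explanation, and slow waves are expected under urethane by this age. The sites are (19 − 12) × 100 = 700 µm apart, however many lie in agar.

Their absolute depths are unknown, though. With two sites above the pia, site 12 would be roughly (12 − 3) × 100 = 900 µm deep and site 19 about 1,600 µm. With eight above, site 12 would be (12 − 9) × 100 = 300 µm deep and site 19 about 1,000 µm. Site 19 could thus be in layer V, layer VI or near white matter.

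Could the waveform settle this? Only if its reversal and trough occupy known layers in your preparation. A reversal is where summed potentials cancel relative to the neck wire, so distant sources can shift it, and the largest negativity need not mark a local sink or cell bodies. At 15 days, dendrites and inputs are still maturing, so an adult depth profile may not transfer.

I would conclude only that the pattern fits a cortical delta generator, and assign neither site a layer yet. Stimulate the contralateral hindpaw and compute current source density from the averaged response. The earliest strong sink in the middle of the cortex should mark layer IV, although a smaller early sink may appear near the V/VI border. Provisionally use sites about 200 to 500 µm below the layer IV sink, where I expect strong spiking during active phases.

I am fairly confident of that placement to within a site or two. For your first animals, confirm it with a dye-coated probe and a marking lesion at a known site in stained sections.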